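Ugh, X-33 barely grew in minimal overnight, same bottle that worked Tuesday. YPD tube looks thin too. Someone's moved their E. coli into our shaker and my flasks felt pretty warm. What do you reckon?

I reckon someone turned the shaker up to 37 °C for their E. coli. X-33 wants 28 to 30 °C and struggles at 37, which would explain both cultures being thin. Your medium is probably fine.

Check the setpoint, and put a thermometer in a flask of water inside in case the display is off. Ask whether the shaking was slowed or stopped, too.

Restart from a fresh colony at 28 to 30 °C and about 250 rpm, using the same bottle with a YPD tube alongside. The warm cultures may recover, but I wouldn't collect data from them. If the shaker really was at 30 °C, suspect a tired inoculum and restreak from the freezer.

And tape a note with your name and temperature over the controls.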